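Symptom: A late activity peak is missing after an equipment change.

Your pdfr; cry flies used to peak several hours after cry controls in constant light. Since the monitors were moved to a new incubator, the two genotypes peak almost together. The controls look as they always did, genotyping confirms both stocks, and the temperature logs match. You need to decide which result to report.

Both may be right. Without CRY and PDF signaling, phase depends on brightness, so stronger lamps can erase a delay while leaving controls steady.

Measure light at the tubes, then test both genotypes at about 30, 300 and 1,000 lux, using around 30 flies per group. Take fitted cosine peaks on day two, before rhythms weaken. Calculate the difference between circular means at each level, and bootstrap flies to see whether it changes. Report a general delay only if it persists throughout. Otherwise, give each result with its intensity.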